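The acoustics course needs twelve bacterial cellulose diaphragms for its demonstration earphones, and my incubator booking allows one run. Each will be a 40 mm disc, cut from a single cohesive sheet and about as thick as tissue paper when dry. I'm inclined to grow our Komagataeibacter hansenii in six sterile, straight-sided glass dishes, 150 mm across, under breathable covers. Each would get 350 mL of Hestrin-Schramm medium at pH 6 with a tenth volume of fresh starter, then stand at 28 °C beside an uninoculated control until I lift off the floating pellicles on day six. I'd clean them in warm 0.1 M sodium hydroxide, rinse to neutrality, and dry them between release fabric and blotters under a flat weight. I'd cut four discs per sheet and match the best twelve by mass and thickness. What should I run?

Thickness is the first thing to check, since I cannot grow a second batch. Each dish has about 177 cm² of surface, so the medium will stand roughly 2 cm deep. If I assume 0.5 to 2 g of cellulose per litre by day six, I get around 10 to 40 g per square metre, or a few tens of micrometres at most once pressed dry. The yield is a guess, but that whole range is reasonably close to tissue paper. Six days of evaporation under covers should not exhaust that depth.

My uninoculated dish lacks the starter, so it can reveal contamination from the medium or handling but says nothing about the culture itself. Cells that have stopped making cellulose are a possible risk there. However, they are mainly favoured by shaking and repeated passage, while my fresh starter is going into still dishes, where producers gain access to air. A tenth volume should also establish quickly against stray organisms. I am judging the sheets directly, so I need nothing more from that control.

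The discs will not all have had the same conditions. Those near a wall, or from a warmer dish, may be heavier. Four 40 mm circles fit within a circle of about 97 mm, though, which leaves plenty of room to avoid the rim. Six sheets give me 24 candidates, and matching by mass and thickness already deals with the variation. I could lose two sheets and still choose from sixteen. Warm 0.1 M alkali is far too mild to threaten the cellulose, while the release fabric and weight address sticking, curling and sideways shrinkage.

I will run it as written, leaving the six dishes undisturbed at 28 °C until day six, then cleaning, rinsing and pressing the sheets dry before cutting and choosing my twelve.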